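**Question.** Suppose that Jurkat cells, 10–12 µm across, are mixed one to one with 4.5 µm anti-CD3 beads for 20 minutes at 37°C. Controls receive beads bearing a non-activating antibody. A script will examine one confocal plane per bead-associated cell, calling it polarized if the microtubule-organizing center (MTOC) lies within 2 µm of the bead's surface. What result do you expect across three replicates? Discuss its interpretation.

**Model answer.** Biased scoring by eye is not an issue, because a script applies one rule to both groups.

The weakness is that a loose particle is being used to mark a place on the cell's surface. If a cell draws such a marker inside, cytoplasm surrounds it, and far more of the cell falls within any given distance of it. Chance alone then yields more close encounters.

Here the marker is the bead. By rough geometry, ignoring the nucleus, a randomly placed MTOC meets the cutoff about 3–5% of the time for an external bead, but 20–40% for one just inside the membrane. I would expect anti-CD3 beads to score above controls, but the gap could overstate polarization by an unknown amount. Control beads may be taken up less, a single plane can miss uptake, and all three replicates would share the bias.

Jurkat cells can efficiently engulf anti-CD3 beads, so this result would establish only proximity, although real polarization may also occur. To demonstrate it, use a flat stimulus. Coat glass with 25 µg/ml anti-mouse IgG for one hour at 37°C. Incubate cells with 1 µg/ml mouse anti-CD3 for 20 minutes on ice, plate for 15 minutes at 37°C, and fix. Stain with phalloidin and rabbit anti-tubulin, then score at least 70 cells per condition in z-stacks, requiring a centered MTOC at the glass.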